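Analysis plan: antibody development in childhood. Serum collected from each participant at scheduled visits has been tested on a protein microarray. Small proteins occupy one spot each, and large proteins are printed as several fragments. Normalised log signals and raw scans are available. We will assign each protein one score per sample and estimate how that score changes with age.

Before choosing a score, we will establish whether each protein's fragments move together. Within each participant, we will calculate Pearson correlations across visits for all fragment pairs, then average over pairs and participants. Strongly bound proteins that correlate no better than near-background proteins will be flagged, plotted by fragment against age, and inspected for saturated raw intensities.

This matters because the brightest fragment may already be at its limit at the first visit. The maximum would then stay level while responses to other regions develop. Checking whether the top fragment switches would reveal nothing, since the same one always leads.

Where a high, flat fragment accompanies changing ones, the score will be the mean of all fragment log signals, including the dominant one, with identical fragments at every visit. Single-spot proteins will keep their values. The maximum remains acceptable for a lone unsaturated responder.

We will compare mean, maximum and fragment trends, reporting regions separately if averaging still conceals change. Evidence for this masking is limited, so we will assess it protein by protein.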